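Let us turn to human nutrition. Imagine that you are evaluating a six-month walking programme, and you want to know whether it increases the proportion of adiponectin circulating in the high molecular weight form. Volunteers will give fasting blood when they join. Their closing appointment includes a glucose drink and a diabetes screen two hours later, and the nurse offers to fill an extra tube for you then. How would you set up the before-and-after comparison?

That extra tube comes after a glucose challenge, whereas the first comes from someone who has fasted. An equine endocrinologist would spot this at once. Two hours into an in-feed glucose test, the median HMW concentration across horses and ponies is up by roughly a fifth to a half, while total adiponectin is not detectably altered. We cannot assume that people given a drink do the same, so treat it as a risk to check. Such a shift would inflate your ratio even if walking achieved nothing.

Ask the nurse to fill your tube before the drink, after the same fast as at entry. Measure both HMW and total adiponectin in it.

For the check, accept the later tube too, and put each volunteer's pair on one plate. Compare the within-person differences, and their confidence interval, with the benefit you hope to detect. A nonsignificant result in a handful of volunteers does not make the tubes interchangeable. And leave fixed corrections alone, since they fail even in horses and ponies, where about one in three shows no rise. Build your comparison on fasting blood at both ends.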